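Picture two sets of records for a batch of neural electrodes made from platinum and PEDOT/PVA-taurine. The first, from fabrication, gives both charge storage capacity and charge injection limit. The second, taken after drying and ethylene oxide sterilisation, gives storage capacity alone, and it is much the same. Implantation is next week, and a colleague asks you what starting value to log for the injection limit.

Tell your colleague that the number still needs measuring. This processing probably lowers the limit, and steady storage capacity can hide that, making the old figure too generous. Rehydrate the sterilised electrodes completely and deliver balanced biphasic pulses of fixed width. Increase the amplitude until the cathodic phase ends at −0.6 V versus Ag/AgCl, once access voltage is subtracted. Charge per phase divided by geometric area is the pre-implant baseline you log. We have only modest evidence for the decline, so let your own before-and-after readings tell you its size.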